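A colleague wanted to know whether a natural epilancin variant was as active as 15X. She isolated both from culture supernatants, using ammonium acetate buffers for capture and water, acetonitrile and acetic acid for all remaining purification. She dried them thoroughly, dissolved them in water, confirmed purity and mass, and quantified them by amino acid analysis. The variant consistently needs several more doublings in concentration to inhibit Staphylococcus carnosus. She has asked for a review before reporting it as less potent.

Her reading is sound. An unexpectedly weak epilancin deserves a second look when the material has been exposed to TFA, because trifluoroacetate survives drying and can raise the MIC. In that case, both peptides would need at least three lyophilizations from 2 mM HCl before anyone blamed the structure.

These samples, however, were made biologically and purified with acetate and acetic acid. Neither encountered TFA, so that explanation is unavailable. Acid exchange would consume most of a week and some of her peptide to remove something that was never there.

The ordinary requirements for a fair comparison are also met. The two preparations were handled alike, both are pure and intact, and their concentrations were measured directly. A single doubling could be assay scatter, but a reproducible gap of several is meaningful.

She should report the variant as less potent against this strain under her conditions, giving the molar MICs, their spread across replicates, and the purification and assay details. It is reasonable to begin asking which structural differences account for the gap.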